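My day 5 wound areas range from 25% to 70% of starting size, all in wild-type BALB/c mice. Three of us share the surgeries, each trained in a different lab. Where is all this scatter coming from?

Most likely the three of you are making different wounds. Mouse skin is loose and closes largely by contraction, so stretching it, punching further forward or leaving panniculus carnosus behind can all change closure. Plot day 5 values and absolute day 0 areas by surgeon. Separate clusters would point strongly to technique, or to each person's aftercare.

Then watch each other wound a carcass and agree on one method. I'd mark a fixed position behind the shoulder blades, lift a midline fold, lay the mouse on its side and push a fresh 6 mm punch through both layers against a firm backing. Standardise hair removal, warming, analgesia and dressings too, since NSAIDs can alter early healing and adhesive films restrict contraction. Ask whether anyone injects bupivacaine at the site, which can slow closure for days. That effect varies between labs, so check it against saline with one surgeon, keeping systemic analgesia the same.

Measurement is the next suspect. Have everyone trace the same ten coded photographs, which takes under an hour. If you disagree by more than about 10%, define the edge together and use one blinded scorer. Photograph from a fixed height, with the mouse in the same posture and a ruler level with the wound. Take the baseline at a set interval after punching, because fresh wounds gape, and flag scabs that hide the edge without pulling them off.

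If each surgeon's results are equally scattered and the tracings agree, look at the mice. Sort by cage, sex and age, and check for fighting or chewed wounds. Hair cycle also affects healing and is easy to miss in BALB/c mice, which have no pigment to reveal growing follicles. Use mice around seven to nine weeks old, clip a few days ahead and avoid patches with rapid regrowth.

For the next experiment, have one person do all the punching if possible. Otherwise, balance every group across surgeons and include surgeon in the analysis, averaging paired wounds per mouse. Pilot with three or four mice each. If the spread persists, consider splinted wounds with histological epithelial gap as your readout.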